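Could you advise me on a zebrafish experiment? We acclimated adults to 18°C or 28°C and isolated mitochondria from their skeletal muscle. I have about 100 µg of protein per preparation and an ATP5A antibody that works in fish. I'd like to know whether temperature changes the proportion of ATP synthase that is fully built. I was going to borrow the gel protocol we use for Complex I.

If that protocol is blue-native, keep it for Complex I and use high-resolution clear-native PAGE here. Coomassie G-250 can dislodge F1 from Fo, making complete enzyme look unfinished. The loss need not be equal in your two groups, and trying another detergent with the same dye won't rule it out.

Titrate dodecyl maltoside (DDM) on spare mitochondria, beginning at 1–2.5 g per gram of protein, then hold the ratio constant. Mix cleared extracts with glycerol and Ponceau S, and separate 5–10 µg on a 3–12% gradient at 4°C. Replace the blue cathode buffer with 50 mM Tricine, 15 mM bis-tris, 0.05% sodium deoxycholate and 0.02% DDM. Use 50 mM bis-tris-HCl at the anode, keeping both near pH 7.0.

Retain the front, blot, and express holoenzyme as an approximate share of each lane's ATP5A. Expect it around 610 kDa, but confirm with a fish-reactive Fo antibody. Reports of the artefact are qualitative, so check your own material by running one extract both ways and looking for F1 that appears only with Coomassie.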